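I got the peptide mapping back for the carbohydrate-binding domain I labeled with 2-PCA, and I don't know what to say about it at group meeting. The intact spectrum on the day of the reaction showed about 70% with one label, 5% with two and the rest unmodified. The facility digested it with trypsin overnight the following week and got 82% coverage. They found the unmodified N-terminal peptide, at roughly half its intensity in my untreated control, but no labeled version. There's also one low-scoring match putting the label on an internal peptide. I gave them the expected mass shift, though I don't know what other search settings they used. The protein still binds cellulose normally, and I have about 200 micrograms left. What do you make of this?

Your labeling most likely worked, and the mapping lost or missed it. The 2-PCA adduct is reversible, so storage and overnight digestion could explain seeing 50% unmodified peptide instead of 25%, although intensities between runs are rough.

- Ask the facility to search again with a variable N-terminal modification (reagent minus water) and extract the labeled peptide's ion chromatogram manually.
- Treat the internal match as unconfirmed without fragments that localize it. On some proteins 2-PCA can persist elsewhere, so also search all residues, with and without water loss. If the match holds up and the site matters, screen other reagents.
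- If nothing appears, recheck the intact mass, then digest 10 to 20 µg for one to two hours and run it immediately. Relabel first if the adduct has gone.

At group meeting, say: “About 70% was singly labeled by intact mass, and cellulose binding is retained. The site is probably N-terminal but unconfirmed, possibly because the label reversed before analysis.”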